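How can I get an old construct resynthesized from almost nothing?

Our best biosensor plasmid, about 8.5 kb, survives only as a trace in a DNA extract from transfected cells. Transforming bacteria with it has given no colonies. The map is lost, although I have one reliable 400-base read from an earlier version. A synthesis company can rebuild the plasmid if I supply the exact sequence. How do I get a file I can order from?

Best answer: Within your known stretch, point two primers toward each other, spanning about 130 bp, and use PrimeSTAR GXL. You might expect only the tiny amplicon, but you also get the entire circle plus 130 bp, with both binding sites repeated internally. Outward primers yield slightly more, but would write about 50 oligo-derived bases into your order. Sequence the gel-purified upper band, trim terminal primers and merge the ends. Take each binding site from reads continuing beyond that primer's 5′ end. Mismatch recovery there hasn't been directly tested, so check with flanking primers before ordering.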